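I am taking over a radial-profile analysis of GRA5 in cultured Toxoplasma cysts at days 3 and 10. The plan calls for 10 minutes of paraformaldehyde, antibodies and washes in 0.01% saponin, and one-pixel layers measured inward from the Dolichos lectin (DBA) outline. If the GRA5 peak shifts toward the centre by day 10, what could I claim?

Before I measure anything, the sample soaks in something that disrupts the very structure I care about. Delicate associations can break under such handling and then be recorded as missing. A cross-linked protein complex, for instance, can be whole in solution yet split on a native gel, possibly because a weakened interface yields during the run.

My equivalent of that run is the saponin. If it removes peripheral GRA5, any internal puncta will dominate the profile, and I will mistake a lost edge for inward transport. The shift alone would support no such claim.

Mature cysts are in fact more vulnerable than young ones, and continuous 0.01% saponin is enough to take their GRA5. I will prepare sister coverslips with a lone 10-minute exposure to it and no detergent thereafter, and look for a preserved rim. DBA will not stain those at days 1 to 3, so I will find young pulsed cysts by transmitted light and a bradyzoite marker, and take their wall profiles from the continuously treated set.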